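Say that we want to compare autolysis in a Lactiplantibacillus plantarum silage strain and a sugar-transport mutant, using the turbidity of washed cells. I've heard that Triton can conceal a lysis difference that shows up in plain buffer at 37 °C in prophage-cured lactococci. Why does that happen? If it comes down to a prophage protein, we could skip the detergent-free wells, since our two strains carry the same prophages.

The cause is unknown. In Lactococcus lactis IL1403, faster lysis also occurs in partly cured strains lacking prophage bIL285. A protein from that prophage might protect the membrane, but a heat-dependent change in the wall or autolysin control is also possible, as is another mutation acquired during curing.

The choice can instead be derived from the measurement. Blank-corrected turbidity roughly tracks intact cells, so percentage lysis is L = 100 × (1 − ODt/OD0). In any one condition, the strain gap is D = L(mutant) − L(parent). If detergent shifts the two strains by a and b respectively, the gap becomes D + a − b. This can be zero even when D is large. In IL1403 at 37 °C, Triton lowers the cured strain's lysis and leaves the parent's about the same.

Nothing in that arithmetic requires a prophage, so shared prophages cannot settle whether your pair is affected. Keep the detergent-free wells. Run at least three independent cultures per strain with and without 0.05% Triton at 30 and 37 °C, making plain buffer at 37 °C a main comparison.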